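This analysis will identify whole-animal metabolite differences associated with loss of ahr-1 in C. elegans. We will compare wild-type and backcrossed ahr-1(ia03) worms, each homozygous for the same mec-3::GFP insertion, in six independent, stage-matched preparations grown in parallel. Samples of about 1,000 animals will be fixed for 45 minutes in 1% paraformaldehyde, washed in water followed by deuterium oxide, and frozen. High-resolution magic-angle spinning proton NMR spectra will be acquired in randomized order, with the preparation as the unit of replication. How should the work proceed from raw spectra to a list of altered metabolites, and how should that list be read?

Both strains carry the same GFP insertion, so its metabolic cost should cancel. It would mislead you only through a substantial interaction with ahr-1, which is unlikely for a reporter expressed in a few neurons.

The handling deserves a closer look. Formaldehyde reacts with amines and can add its own signals, water washes remove some soluble metabolites, deuterium oxide erases exchangeable proton signals, and freezing releases cell contents. These steps may weaken particular peaks, but creating a genotype difference would require the strains to react or leak differently. With matched stages, identical handling and no evident cuticle defect, a large bias is unlikely.

Phase, baseline-correct, reference and align the spectra, excluding water and any peaks found in a processed blank. Integrate the peaks, apply probabilistic quotient normalization and inspect a PCA. Test genotype across the six preparations, retaining any batch pairing and controlling the false discovery rate. Confirm assignments with two-dimensional spectra and standards, then list fold changes with intervals.

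Read the list as relative whole-animal differences associated with loss of ahr-1, among the mobile metabolites retained after fixation. It won't establish flux, tissue of origin or direct regulation, and a metabolite's absence from it doesn't show that it is unchanged.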